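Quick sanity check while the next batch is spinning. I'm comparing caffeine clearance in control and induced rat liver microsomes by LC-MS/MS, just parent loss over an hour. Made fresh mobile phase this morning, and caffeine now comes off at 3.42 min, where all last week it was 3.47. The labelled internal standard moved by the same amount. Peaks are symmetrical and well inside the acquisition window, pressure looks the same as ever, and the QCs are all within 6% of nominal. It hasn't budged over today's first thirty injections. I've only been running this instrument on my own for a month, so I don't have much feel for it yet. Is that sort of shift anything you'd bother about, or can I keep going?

Keep going. A shift of 0.05 min is three seconds, or about 1.4%, which is entirely ordinary after making fresh mobile phase. A tiny difference in the proportion of organic solvent is enough to do it.

You've already checked the things that matter. The internal standard moved with the caffeine, the peak shape and pressure are unchanged, and the QCs are comfortably within the usual 15% limit. Thirty injections at a steady retention time also tell you that the column is equilibrated and the pump is delivering consistently. Since your clearance comes from the change in the caffeine to internal standard area ratio, the comparison between control and induced microsomes is unaffected.

For future runs, I'd stop and look if retention kept creeping in one direction or jumped around between injections, if peaks began to split or broaden, or if the pressure changed noticeably or QCs started failing. A small step that arrives with a new bottle and then stays put needs no action.

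Just note the new retention time and mobile phase batch in the log. After a few more bottles, that record will show you the normal range for your method.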